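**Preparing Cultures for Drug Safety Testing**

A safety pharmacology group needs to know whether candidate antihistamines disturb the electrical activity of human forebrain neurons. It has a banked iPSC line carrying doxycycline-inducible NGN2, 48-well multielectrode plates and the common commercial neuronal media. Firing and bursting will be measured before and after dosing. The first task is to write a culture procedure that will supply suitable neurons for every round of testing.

The most consequential choice is the medium used during the week after replating. Neurobasal Plus/B27 Plus supports strong activity, which makes it tempting to use immediately. However, newly induced neurons remain open to regional signals, and early Plus raises posterior genes while lowering TBR1, even in patterned cells. The assay would then report drug responses from active neurons of the wrong region. Retinoids in the supplement are suspected, although this is unproven.

1. Pattern first, since adding SMAD and WNT inhibitors alongside doxycycline achieves little. Apply 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, using E6 on the first day and N2B27 afterward. Do not substitute XAV939, which lets neural crest through. Confirm PAX6 and FOXG1, with little SOX10.
2. Wash, and induce for two days with 2 µg/mL doxycycline.
3. Replate in **standard Neurobasal with B27 without vitamin A**, containing your usual maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Spot 30,000 cells with dilute Matrigel onto each well's PEI-coated electrodes. Count this as day 0.
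4. On day 2, exchange 70% with the same medium.
5. On day 5, give 1 µg/mL mitomycin C for one hour, then replace everything with retinoid-free medium containing 100 nM RO4929097.
6. **On day 7, change to Neurobasal Plus/B27 Plus**, which now supports firing with little effect on identity. Renew half every four to five days.
7. On day 14, look for FOXG1 and TBR1, each in roughly four-fifths of cells, and low HOXA1 and PRPH. Avoid relying on CUX1/2 or BRN2, which unpatterned neurons also express.

Without astrocytes, expect spikes during the third week, and allow about seven weeks for bursting before dosing.

Experience is limited to a few lines in one laboratory, and supports telencephalic identity better than strictly cortical identity. Qualify your line by comparing markers in sister wells given Plus immediately, after a week or never.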